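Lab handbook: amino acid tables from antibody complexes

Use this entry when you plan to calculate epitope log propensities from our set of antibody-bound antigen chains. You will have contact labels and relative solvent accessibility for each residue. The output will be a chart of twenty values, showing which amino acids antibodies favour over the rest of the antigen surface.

1. Confirm the purpose. Dropping buried residues costs AUC when summed propensities are used to rank every residue of an antigen. This chart describes preference within the surface, so that concern does not apply.
2. Apply one accessibility cutoff to both epitope and non-epitope residues. Including the core would confound antibody preference with exposure.
3. Record the cutoff, because it defines what the chart means by surface.
4. Plot log(epitope frequency / exposed non-epitope frequency) for each amino acid, so that positive values show enrichment. Use the exposed background as usual.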